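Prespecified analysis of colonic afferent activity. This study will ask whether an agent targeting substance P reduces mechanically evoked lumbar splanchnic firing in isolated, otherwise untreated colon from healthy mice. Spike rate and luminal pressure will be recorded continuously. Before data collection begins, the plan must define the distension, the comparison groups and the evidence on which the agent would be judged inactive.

The primary outcome will be the pressure-response area during one 0-120 mmHg ramp at 1 mL/h, using baseline-subtracted firing as a percentage of the second 40 mmHg reference peak. Separate preparations will receive agent, vehicle or 10 µM aprepitant.

Aprepitant and cromolyn each lower this area by approximately a third, but neither detectably affects the conventional 100-second ramp to 80 mmHg. Negative findings from that shorter stimulus will therefore not justify rejection. Activity will be judged against vehicle on the slow ramp, with aprepitant confirming that NK1-dependent firing was measurable.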